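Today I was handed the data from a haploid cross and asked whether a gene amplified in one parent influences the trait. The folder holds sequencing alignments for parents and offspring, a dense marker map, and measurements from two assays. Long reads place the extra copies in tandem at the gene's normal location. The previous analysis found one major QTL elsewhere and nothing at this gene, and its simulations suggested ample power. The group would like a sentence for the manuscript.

What did that scan actually compare? It sorted offspring by who supplied the flanking DNA. That stands in for dosage only if the array kept its size, and arrays can contract or expand within a single cross. The simulations assumed faithful inheritance too. For now, I can write only that no haplotype effect was detected.

Above all, I need a copy count for each phenotyped offspring, preferably from the culture that was assayed. I will take mean deduplicated coverage of the repeat unit over that of its single-copy flanks.

Next I will plot counts by haplotype and work out f, the difference between the offspring class means divided by the difference between the parents. For a linear effect, the necessary sample scales as 1/f², so an f of one half demands about four times the offspring. Coverage averages over cells, so I will also inspect supposedly identical clones and parental reads that span the whole array. I cannot assume instability, since the evidence on its frequency and timing is thin. If counts match the parents, the original scan stands for the average effect.

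Then I will cross-tabulate counts with the major QTL allele, get all available combinations phenotyped, and flag nearly empty cells.

The central test is trait = a + b × copies + c × genotype + d × copies × genotype. With the QTL coded 0 or 1, I want confidence intervals for b and b + d. Each assay gets its own fit, as the responsive background could differ. Treating copies as a factor will show any saturation.

A linked variant could mimic dosage, so I will rerun this among offspring with the amplified parent's flanks. Finally, I will request otherwise identical clones differing in copies, recounted during the experiment, with a single-copy clone in the responsive background. I will write "little effect" only if all this excludes a meaningful one.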